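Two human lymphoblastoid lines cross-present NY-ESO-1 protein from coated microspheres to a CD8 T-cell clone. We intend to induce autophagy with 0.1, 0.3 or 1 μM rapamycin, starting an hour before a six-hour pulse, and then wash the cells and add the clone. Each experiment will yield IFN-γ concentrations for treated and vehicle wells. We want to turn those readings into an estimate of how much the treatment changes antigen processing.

Plan for IFN-γ to fall, and measure the microsphere effect against a matched minimal-peptide control. The reason follows from how the signal is made.

Below saturation, approximate the microsphere response as U × P × G, where U is uptake, P is processing and G is the coculture's general ability to respond to displayed epitope. Let rapamycin multiply these by u, p and g. The ratio of drug to vehicle IFN-γ is then R(spheres) = upg.

Rapamycin can push g below one despite washing and apparently normal viability, uptake and MHC-I. This ratio can therefore fall even if processing improves. Minimal peptide bypasses uptake and processing, giving R(peptide) = g. Assuming that both arms share g, we obtain:

D = ln R(spheres) − ln R(peptide) = ln u + ln p.

Thus D reflects processing only once uptake is accounted for.

1. Titrate both antigens to similar, subsaturating responses, because excess peptide can hide g. Run both with vehicle and every dose in each line.

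2. Calculate the ratios and D within each experiment, and test D directly against zero. Two reduced ratios with D near zero suggest general suppression.

3. Use a pilot to choose a log effect d and estimate its standard deviation s across experiments. About 8(s/d)² + 2 independent experiments give 80% power at two-sided α = 0.05. Use ln R for the net decrease and D for processing.

4. Check carryover by transferring supernatant from washed, treated cells to T cells stimulated by untreated, peptide-loaded cells.

5. Confirm with another perturbation, always measuring peptide responses, labelled-sphere uptake and MHC-I. Starvation can increase uptake, while chloroquine, cathepsin S inhibition and 3-methyladenine can reduce peptide responses. A null result after partial ATG5 knockdown says little.

Evidence for the decrease is limited, and its mechanism is untested. It may not hold for primary dendritic cells, fixed cells or vaccination in vivo, and it leaves the role of autophagy unsettled. Your pilot's peptide arm will check whether it occurs here.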